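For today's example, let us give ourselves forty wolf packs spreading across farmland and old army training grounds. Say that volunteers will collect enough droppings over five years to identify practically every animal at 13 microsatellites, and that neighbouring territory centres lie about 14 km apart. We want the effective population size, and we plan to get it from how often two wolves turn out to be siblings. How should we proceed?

Look at that 14 km spacing. It tells you roughly how wide a home range is, and that sets the scale for preparing these data.

We normally remove close relatives sampled near one another, because too many samples from one family drag the estimate down. Now, you might reason that reaching out to 25 km would be safer still. Fewer siblings, larger estimate, surely? In thoroughly sampled, expanding wolf populations, you get the opposite. Move from 10 to 25 km and you lose about 40% of the estimate. Perhaps you are throwing out the breeders next door, or perhaps false sibships make smaller samples give smaller answers. Stay within one home range and you come close to the effective size calculated from actual breeding records.

So take your five years as one cohort. Simulate families to choose a first-degree relatedness threshold, beginning at 0.45. For our forty packs, remove one animal from each pair above that threshold sampled within 12 km, and give everyone else to COLONY, with full likelihood and monogamy selected.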